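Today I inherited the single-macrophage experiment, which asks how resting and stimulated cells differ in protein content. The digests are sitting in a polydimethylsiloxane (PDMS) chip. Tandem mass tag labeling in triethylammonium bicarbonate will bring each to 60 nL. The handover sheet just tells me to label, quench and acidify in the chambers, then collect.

A rushed run could make a poorly recovered cell look protein-poor. If I reach for hydroxylamine and then formic acid, I risk darkened PDMS and bubbles that displace the digest. I will instead stop labeling with 20 nL of 200 mM Tris at pH 8, shaking for an hour to cover slow mixing. Adding 80 nL of 10% formic acid should then leave clear chambers at 5% acid, despite the bicarbonate. Support for this is only observational, so I will compare photographs of a blank before and after acidification first.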